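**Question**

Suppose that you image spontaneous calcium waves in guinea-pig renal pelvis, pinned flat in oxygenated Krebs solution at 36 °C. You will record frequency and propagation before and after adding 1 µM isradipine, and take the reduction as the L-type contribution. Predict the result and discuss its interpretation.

**Model answer**

The design equates what one drug removes with what one channel does. Whenever an inhibitor also disturbs a neighbouring contributor, the difference contains both effects. In autophagy assays, for example, prolonged block of breakdown can alter reporter spot counts in mutants that cannot perform autophagy, possibly through unrelated disturbances.

Here the neighbour is the T-type channel, which isradipine also inhibits. If it promotes waves, the L-type contribution will be exaggerated.

Strong suppression is plausible, but that prediction is borrowed from mouse pelvis and needs checking. There, 1 µM isradipine eliminates detectable waves, yet 1 µM nicardipine leaves frequency and propagation nearly intact. T-type block may explain the former, and the relatively insensitive L-type subtype Cav1.3 the latter. Neither explanation is proven.

I would therefore test both drugs and the selective T-type blocker TTA-A2 in separate preparations, in tenfold steps from 1 nM to 10 µM, against time-matched vehicle. I would infer L-type dependence if both dihydropyridines suppressed waves below 1 µM, and report only isradipine sensitivity if it alone worked.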